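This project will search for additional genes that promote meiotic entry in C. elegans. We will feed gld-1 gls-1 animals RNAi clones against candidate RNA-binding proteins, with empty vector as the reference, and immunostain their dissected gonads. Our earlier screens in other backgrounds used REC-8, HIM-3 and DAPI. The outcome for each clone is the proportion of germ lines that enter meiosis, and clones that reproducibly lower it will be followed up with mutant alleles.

Choice of readout. Entry will be judged from phosphorylated SUN-1 (pSUN-1), REC-8 and nuclear shape. HIM-3 will not be required, because gld-1 gls-1 germ cells can enter meiosis with none detectable. Requiring it could make every clone, and even empty vector, appear to block entry. This behavior is unexplained and documented for a single allele combination, so we will first test both markers in our strain.

Staining. Gonads will be dissected about 24 hours after mid-L4 and labeled with anti-pSUN-1, anti-REC-8 and DAPI. An antibody to total SUN-1 is unacceptable, since that protein is present before meiosis.

Controls. Wild type will verify each antibody, and GLH-2 will verify penetration into mutant tissue. Neither establishes that the mutant expresses a given marker, so calls will rest on agreement among readouts. The negative control will be gld-3 nos-3. We will avoid gld-2 gld-1, which often shows some entry.

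Scoring. Each germ line will be assessed as follows.

1. The scorer will search from the distal tip for a strong decline in nucleoplasmic REC-8 accompanied by crescent-shaped nuclei. Residual chromosomal REC-8 is expected.
2. Nuclear-envelope pSUN-1 beyond this boundary will establish a positive. Scattered labeled nuclei will not suffice, because dividing cells can also stain. Pachytene and gametes are unnecessary, as cells may later abandon meiosis.
3. A negative will require nucleoplasmic REC-8 along the whole germ line, with no meiotic morphology or marker staining.
4. Where REC-8 and morphology indicate entry but pSUN-1 is missing, the call will await an independent meiotic marker. Depleting another RNA regulator might remove another signal.

Reporting. For each clone, we will divide positive germ lines by germ lines scored, compare this fraction with empty vector, and list the markers used. Candidate hits will be retested with both pSUN-1 and HIM-3. Positive scores will imply nothing about axis assembly or completion of meiosis.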